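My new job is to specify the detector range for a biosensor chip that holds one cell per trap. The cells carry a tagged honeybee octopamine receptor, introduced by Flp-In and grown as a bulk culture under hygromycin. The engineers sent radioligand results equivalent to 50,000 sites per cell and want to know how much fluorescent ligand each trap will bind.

A quick answer of 50,000 everywhere could miss both blank traps and traps that saturate the detector. One locus plus drug resistance doesn't ensure even expression. It depends on the receptor, and I have no evidence for this one. I'll keep the mean fixed and try blank fractions f of 0, 0.25 and 0.5, with lognormal expressers averaging 50,000/(1 − f) at coefficients of variation between 0.35 and 1.5. If the required range shifts, I'll stain the tag, run cytometry beside parental cells and design from that histogram.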